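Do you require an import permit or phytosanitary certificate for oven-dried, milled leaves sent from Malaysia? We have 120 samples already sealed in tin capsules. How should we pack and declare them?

That depends on the destination country, and I'm not the receiving laboratory, so get their answer in writing before shipping. Dried, milled leaves for destructive analysis often need no phytosanitary certificate, but capsules don't automatically exempt them. Australia and New Zealand are particularly strict.

1. Send the lab your species list, drying temperature and duration, and total mass. Ask whether their permit covers the shipment.
2. Check Malaysian export and research permissions, which differ between Peninsular Malaysia, Sabah and Sarawak. Check CITES too, especially for orchids, Nepenthes and agarwood. Any phytosanitary certificate must be obtained from the agriculture department before dispatch.
3. Put the capsules in two labelled 96-well plates. Cover the wells with a tight sealing mat, or card under the lid, and tape the lids down. Avoid adhesive film, which capsules stick to.
4. Double-bag the plates with silica gel and cushion them in a rigid box with a plate map and weights.
5. Attach an invoice and any permits outside. If accurate, declare "Oven-dried, ground, non-viable leaves of [species], origin Malaysia, in 120 tin capsules, for destructive laboratory analysis, not for resale", with the net mass and a nominal value.

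Before boxing, invert and gently shake a plate holding dummy capsules to check that none can slip between wells. Keep spare powder in case the parcel is lost.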